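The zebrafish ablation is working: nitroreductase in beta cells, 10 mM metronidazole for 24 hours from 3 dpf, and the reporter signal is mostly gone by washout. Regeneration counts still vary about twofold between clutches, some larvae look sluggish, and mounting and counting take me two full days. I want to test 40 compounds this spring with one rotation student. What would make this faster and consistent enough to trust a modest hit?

I'd replace mounting with live imaging in 96-well plates and compare every compound with controls from the same clutch.

- Image anaesthetised larvae in agarose orientation moulds and score islet fluorescence automatically, after checking it against manual counts once.
- Presort for similar reporter brightness, and exclude incomplete ablations at washout, since survivors mimic regeneration.
- The sluggishness is probably metronidazole toxicity. Compare 5 and 7.5 mM, made fresh and kept dark, or try nifurpirinol at about 5 µM.
- Run ten compounds per batch, starting with 12 to 16 larvae each, plus vehicle and NECA as a positive control. Use the pilot's variance to adjust those numbers.

Save blinded confocal counts for retesting hits in three independent clutches. If plate imaging misses NECA's effect, count nuclei in unmounted or quickly mounted larvae instead.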